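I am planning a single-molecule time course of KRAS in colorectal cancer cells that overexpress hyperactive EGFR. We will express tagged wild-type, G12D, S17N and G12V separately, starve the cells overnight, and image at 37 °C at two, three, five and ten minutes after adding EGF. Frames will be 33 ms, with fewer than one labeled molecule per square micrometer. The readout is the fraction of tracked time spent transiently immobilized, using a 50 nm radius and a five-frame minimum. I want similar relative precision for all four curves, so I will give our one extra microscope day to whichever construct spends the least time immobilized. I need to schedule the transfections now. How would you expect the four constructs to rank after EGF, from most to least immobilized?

Transient immobilization of KRAS generally accompanies activation, as GTP-bound molecules engage effectors and signaling clusters. The obvious ranking therefore puts G12V and G12D first, wild-type next, and S17N, which loads GTP poorly, last.

Hyperactive EGFR could disturb the top of that order. Starvation may not silence the receptor, and EGF could drive wild-type close to the oncogenic mutants at two to five minutes. Wild-type remains sensitive to GAPs, however, so it should tend to fall back. G12D retains more intrinsic hydrolysis than G12V, giving only a weak reason to place it lower.

The bottom matters more for scheduling, and S17N differs from wild-type in more than its lack of activity. It is dominant negative because its weak nucleotide binding lets it hold exchange factors such as SOS in unproductive complexes. EGF recruits SOS through Grb2 to activated receptors, which these cells should have in abundance. S17N could therefore dwell at slow or stationary receptor clusters, whereas wild-type is released on loading GTP. Results differ between labs, however, on whether S17N is actually immobilized more than wild-type or oncogenic KRAS. The readout counts stops regardless of whether they produce a signal.

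Would such stops be too short to count? The threshold is 5 × 33 ms = 165 ms, which a stalled exchange complex could readily exceed. Would S17N outnumber the available SOS, leaving most molecules free? That is possible, because sparse labeling does not establish low total expression, but strong receptor-driven recruitment works against it. Receptor complexes might also move beyond 50 nm, although clustering and capture in coated pits favor confinement. Nothing stated rules out substantial S17N trapping, so it cannot safely be treated as the low baseline.

The expected ranking, averaged over the time course, is S17N first, then G12V and G12D close together, then wild-type. This is a mechanistic inference, with low confidence that S17N comes first and moderate confidence that wild-type comes last. Schedule the extra transfection for wild-type, with one precaution: transfect a backup S17N dish, so the day can be reassigned if the regular sessions show it is lowest.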